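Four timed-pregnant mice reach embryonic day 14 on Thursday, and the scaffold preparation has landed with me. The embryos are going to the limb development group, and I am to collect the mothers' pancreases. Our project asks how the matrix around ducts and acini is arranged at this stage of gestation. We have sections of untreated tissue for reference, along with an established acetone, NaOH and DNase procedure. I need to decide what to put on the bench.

Seeing day 14 on a scaffold request makes me think of crosslinking. An embryonic pancreas loses its shape when stripped of cells, however briefly it sits in dilute alkali, probably because its matrix cannot yet support itself. If I were collecting those organs, I would give them 5 minutes in 5 mM EDC, a water-soluble carbodiimide, ahead of the acetone.

But the date here describes the pregnancy. My tissue comes from the mothers, whose matrix matured long ago. I have no immature framework to reinforce, and needless crosslinking could make cell-surface proteins harder to wash out.

I will set out the ordinary reagents and follow our adult timings. The organs go through acetone, then NaOH until transparent, then DNase I, with agitation throughout and thorough rinses between solutions. The long PBS wash comes last.

Afterwards I will do my normal checks for leftover nuclei, cytoplasm and membrane protein, and compare laminin and collagen IV outlines with our reference sections. Nothing in Thursday's procedure needs changing.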